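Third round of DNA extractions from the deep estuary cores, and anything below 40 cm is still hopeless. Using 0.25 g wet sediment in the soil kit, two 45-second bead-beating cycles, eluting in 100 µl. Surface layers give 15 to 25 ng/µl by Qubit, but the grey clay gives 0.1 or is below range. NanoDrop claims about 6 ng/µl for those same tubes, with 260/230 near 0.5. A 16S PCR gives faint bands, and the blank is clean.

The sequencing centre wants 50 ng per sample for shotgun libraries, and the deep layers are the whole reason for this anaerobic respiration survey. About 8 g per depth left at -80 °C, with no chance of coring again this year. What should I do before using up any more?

The clay is probably binding your DNA, compounded by low biomass. Trust the Qubit, since NanoDrop is mostly reading contaminants here.

- Test this first by spiking 50 ng of non-sample DNA into spare clay and a sediment-free control before extraction. Poor recovery only from clay indicates binding, while good recovery suggests low biomass.
- To counter binding, add 100 to 200 mM sodium phosphate, pH 8, before beating. Check kit compatibility, or use the phosphate-based FastDNA soil kit.
- Then extract 2 g, pool onto one column, and elute twice with the same 30 µl.
- If tenfold dilution improves the PCR, add an inhibitor cleanup.

Before thawing anything, ask the centre about low-input libraries. Many need only 1 ng, and your better tubes may already hold 10 ng. Sequence a blank alongside.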